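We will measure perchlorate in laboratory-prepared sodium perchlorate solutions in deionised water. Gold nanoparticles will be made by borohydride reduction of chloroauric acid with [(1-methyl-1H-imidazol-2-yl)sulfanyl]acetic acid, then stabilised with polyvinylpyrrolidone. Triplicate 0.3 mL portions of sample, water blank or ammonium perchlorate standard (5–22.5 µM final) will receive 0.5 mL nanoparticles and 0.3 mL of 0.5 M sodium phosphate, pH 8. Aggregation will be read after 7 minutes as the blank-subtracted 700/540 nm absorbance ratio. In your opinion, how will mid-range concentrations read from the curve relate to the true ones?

Your absorbance ratio reports how far the gold has aggregated, whatever the cause, so the question is whether standards and samples differ in anything that affects aggregation. The one deliberate difference is the cation. Each standard carries as much ammonium as perchlorate, and if ammonium helped to aggregate the carboxylate-bearing particles, the curve would be too steep and your sodium perchlorate samples would read low.

The amounts make that unlikely. Diluting 0.3 mL of buffer into 1.1 mL gives about 0.14 M phosphate and roughly 0.26 M sodium. Ammonium, at no more than 22.5 µM, adds less than one part in ten thousand to the monovalent cations, so its contribution to charge screening is negligible. To matter, it would need to bind the surface thousands of times more strongly than sodium, and neither carboxylate nor polyvinylpyrrolidone offers that selectivity. About 5% will be free ammonia at pH 8, but around 1 µM of that should neither displace the coating nor shift the pH.

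The buffer itself could cause some aggregation. However, it is identical in every tube, so with consistent seven-minute timing that background is shared by blanks, standards and samples. With no perchlorate present, a micromolar ammonium or sodium salt such as the chloride should look like the water blank. A response above that is best attributed to perchlorate interacting specifically with the coating, and your deionised water supplies no appreciable competitor.

I therefore expect mid-range readings to match the true concentrations within ordinary assay scatter, with no meaningful bias from the counter-ion. Both salts dissociate fully and supply one perchlorate per formula unit, so the ammonium standards are suitable on a molar basis. Since your curve uses final concentrations, multiply by 1.1/0.3, or about 3.67, to recover the concentration in the original sample.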